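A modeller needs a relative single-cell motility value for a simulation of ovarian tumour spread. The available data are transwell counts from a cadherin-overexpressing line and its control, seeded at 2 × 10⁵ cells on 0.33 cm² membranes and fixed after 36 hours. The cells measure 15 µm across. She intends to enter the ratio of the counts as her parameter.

Approximate the migrated count as N × f × p, where N cells are seeded, fraction f remain unrestrained by neighbours, and p is a free cell's crossing probability. With equal seeding:

count ratio = (f_test ÷ f_control) × (p_test ÷ p_control).

She needs the second factor, but adhesion can shrink the first enough to reverse the result. Coverage, N × footprint ÷ area, is currently about 100%. Seeding 2 × 10⁴ gives about 10%, bringing both fractions nearer one. She should therefore use the sparse ratio, fixing at the earliest countable time while cells remain mostly single, and run time-matched dense inserts to check whether crowding matters.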